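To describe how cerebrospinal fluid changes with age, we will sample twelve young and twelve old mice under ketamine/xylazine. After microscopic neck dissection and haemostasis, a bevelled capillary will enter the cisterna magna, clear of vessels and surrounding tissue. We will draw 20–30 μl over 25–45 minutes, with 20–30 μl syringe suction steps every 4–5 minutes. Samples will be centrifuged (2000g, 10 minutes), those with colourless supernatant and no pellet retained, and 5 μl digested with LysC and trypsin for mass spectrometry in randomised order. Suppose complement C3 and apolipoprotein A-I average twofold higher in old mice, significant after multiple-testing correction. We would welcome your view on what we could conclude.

The obvious reading is that cisternal fluid from old mice contains more C3 and apolipoprotein A-I. Twelve animals per group, randomised run order and correction for multiple testing give that comparison a sound footing.

What could undo it is blood introduced during sampling. Both proteins are roughly a few hundred times more concentrated in plasma than in cerebrospinal fluid, so if old vessels bled more readily, the procedure could create an apparent age effect. Doubling either protein would take very roughly 0.2–1% whole blood. In a 25 μl sample, that means about half a million red cells or more, enough to leave a visible red pellet, or to tint the supernatant if they lysed. Such samples are the ones you discard. Traces could pass inspection, but they would contribute much less than the observed difference, and haemostasis and placement clear of vessels make a substantial bleed unlikely in the first place. The haemoglobin peptides in your existing data will provide a convenient confirmation.

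Sampling blood is therefore an unlikely explanation, and the obvious reading holds. You could conclude that C3 and apolipoprotein A-I are about twice as abundant in the cisternal fluid of old mice under these collection conditions. Whether that reflects greater entry from plasma, slower clearance or, particularly for C3, more local production is a question for the next experiment.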